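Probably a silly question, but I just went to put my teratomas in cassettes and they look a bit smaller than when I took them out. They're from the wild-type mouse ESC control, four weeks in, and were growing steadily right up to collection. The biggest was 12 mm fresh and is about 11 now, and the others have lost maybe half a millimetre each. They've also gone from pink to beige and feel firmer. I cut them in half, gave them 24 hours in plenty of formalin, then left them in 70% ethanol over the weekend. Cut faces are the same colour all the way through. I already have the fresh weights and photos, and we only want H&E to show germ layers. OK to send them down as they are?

Yes, send them down as they are. Losing half a millimetre to a millimetre is normal after formalin and ethanol, as is turning beige and firm, and the even colour across the cut faces suggests the fixative got right through.

Put them in the cassettes cut face down, trimming any halves thicker than 3 to 4 mm so they process properly. Keep them in 70% ethanol and tell histology that's what they're in. Ask for H&E at two or three levels, since germ layers can be patchy, and use your fresh measurements when reporting size.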